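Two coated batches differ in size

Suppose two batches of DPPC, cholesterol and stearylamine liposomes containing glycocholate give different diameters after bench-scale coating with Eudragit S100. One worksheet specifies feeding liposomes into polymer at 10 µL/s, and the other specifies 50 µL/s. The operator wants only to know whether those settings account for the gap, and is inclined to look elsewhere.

Turn to the other differences between the batches, as the operator intends. In this formulation, 10 and 50 µL/s give similar size and polydispersity index (PDI).

Addition rate does matter when the aim is to obtain smaller, more uniform particles, because 250 µL/s improves both readings and a comparison of slow settings misses that. The present question concerns only two settings within the slow range, so it needs no fast run.

1. Compare the size and PDI of the uncoated stocks, since a gap may predate coating. Well-coated particles should be roughly a third larger than their own starting liposomes, with PDI a little above 0.1.

2. Remeasure both products at the same dilution and temperature, in the same buffer.

3. Check the lipid concentration of each feed. The working value is 5 mM, and liposomes added at about 10 mM clump visibly.

4. Check the S100 solutions against the recipe of 2.5 mg/mL in 100 mM phosphate, pH 8. Too little polymer causes aggregation, with visible clumps at 0.25 mg/mL, so look for a dilution error.

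5. Review the lipid weights. More stearylamine helps limit aggregation, up to a 7:3:3 molar ratio of phospholipid, cholesterol and stearylamine, so a shortfall is worth pursuing.

6. Confirm that both procedures use equal volumes of liposomes and polymer, stirring at 1000 rpm on ice, and 30 minutes of stirring after addition.

7. Measure zeta potential to verify that both batches are coated. If you suspect clusters, use electron microscopy, which can show them even when PDI is low.

Set the pump settings aside as the explanation, correct any discrepancy these checks uncover, and remake the affected batch.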